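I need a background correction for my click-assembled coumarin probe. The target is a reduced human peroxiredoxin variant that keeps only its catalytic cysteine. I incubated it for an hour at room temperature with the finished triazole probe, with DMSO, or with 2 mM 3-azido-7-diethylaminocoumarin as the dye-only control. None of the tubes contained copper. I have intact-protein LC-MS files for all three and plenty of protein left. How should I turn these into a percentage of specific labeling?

Do not subtract that control, because it carries a reactive group your triazole lacks. At millimolar concentration, an aryl-type azide can modify a reactive thiol within an hour without copper or alkyne. Subtracting that signal would understate specific labeling.

First, deconvolute all three files again, starting about 100 Da below the reduced protein. In the azide sample, look for unmodified protein, a sulfenamide at 258.28 − 28.01 = +230.27 Da, and sulfur loss at −32.06 Da. The sulfenamide forms with release of nitrogen, so do not expect an adduct that retains the azide.

Next, confirm that any new peaks are absent from the DMSO sample and from thiol-blocked protein treated with azide. Reacquire with a gentler source. If the −32 Da peak falls as the adduct rises, the adduct is probably fragmenting. The evidence for these products is narrow, so their abundance must be measured.

Finally, repeat the control with the corresponding aminocoumarin, matched to the probe concentration. Estimate percentage labeling as 100 × probe-adduct intensity ÷ summed intensity of all protein forms, and take the fluorophore background from the amine sample.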